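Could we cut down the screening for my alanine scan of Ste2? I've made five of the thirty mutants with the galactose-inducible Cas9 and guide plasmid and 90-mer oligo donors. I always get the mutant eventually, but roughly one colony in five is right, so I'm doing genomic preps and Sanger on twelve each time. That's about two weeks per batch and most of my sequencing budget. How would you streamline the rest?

Yes. I'd screen by colony PCR and sequence only two positives per mutant.

1. Design each donor with a silent PAM change and a silent restriction site beside the alanine codon. Digest the colony PCR product, then sequence positives directly, skipping genomic preps.
2. Keep cuts within about 10 bp of the codon, and try annealed complementary oligos.
3. Check the plasmid map. If Cas9 and the guide each have a GAL1 promoter, pick small colonies from galactose at four to five days, since the promoters can recombine and give large, mostly unedited ones. Compare small and large once to check the gain. With one GAL1 promoter, size is unlikely to help. If escape dominates, switch to constitutive Cas9.
4. Run all twenty-five together in 96-well format.

If the residues cluster, replace that stretch with one good guide target and repair with synthetic fragments, so one guide serves all. If native expression isn't essential, mutant CEN plasmids in a ste2 deletion are simpler still.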